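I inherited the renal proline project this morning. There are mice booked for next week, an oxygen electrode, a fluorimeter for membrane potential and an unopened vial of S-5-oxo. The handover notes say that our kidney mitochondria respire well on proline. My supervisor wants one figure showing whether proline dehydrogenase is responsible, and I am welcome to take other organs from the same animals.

What would a flat trace after S-5-oxo tell me? Almost nothing. At 10 mM it slows mouse liver mitochondria on proline, but kidney keeps respiring even though the enzyme is working. I need to order tetrahydro-2-furoic acid (THFA), the older compound, which inhibits both. I'll also take liver to show that our S-5-oxo is active.

My chambers will get 5 mM proline and 2 mM ADP. I'll skip glutamate and malate, which would hide the signal, and succinate, whose synergy would confuse it. Then I'll try THFA at 2, 5 and 10 mM. Proline competes with it, so that concentration must stay put.

Next I want to see the enzyme itself inhibited, comparing the compounds dose for dose. Each tube needs 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate at pH 7.4. After 30 minutes at 25 °C, I'll add 0.5 volume of 10% trichloroacetic acid and 0.1 volume of freshly made 0.1 M 2-aminobenzaldehyde in 40% ethanol. I'll wait another 30 minutes and read at 440 nm, blanking on a tube without proline. Dividing absorbance by (2.58 × path length in cm) gives me mM product.

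On the fluorimeter, polarization from proline should outlast rotenone and atpenin A5 and vanish with myxothiazol. If THFA reduces it too, I'll credit proline dehydrogenase whatever S-5-oxo does. To see whether ATP is being made, I'll follow ADP, rotenone and proline with oligomycin. A gain in polarization means the synthase was running forward, and a loss means backward. THFA ought to cancel proline's help, and extra glutamate shouldn't substitute for it.

I should word the legend cautiously, because only one laboratory has described this difference and nobody knows its cause. Less proline or longer exposure might uncover an S-5-oxo effect in kidney, so I'll try both with any leftovers.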